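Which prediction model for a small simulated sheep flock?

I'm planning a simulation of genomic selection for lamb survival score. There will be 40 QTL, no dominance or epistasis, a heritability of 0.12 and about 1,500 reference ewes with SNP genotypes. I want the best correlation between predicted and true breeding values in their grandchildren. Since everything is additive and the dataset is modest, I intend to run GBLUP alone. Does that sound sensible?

Add a tuned random forest. In simulated pig populations it beats GBLUP on purely additive traits with about 50 QTL, and its margin is larger with 1,000–2,000 reference animals and heritability near 0.1. Your sheep are close to those conditions, so the features that drew you to GBLUP are poor grounds for using it alone. The likely reason is that trees split early on markers near large QTL, while GBLUP assumes many small effects.

Generate one extra replicate solely for tuning markers per split and leaf size against true breeding values. Freeze those settings and fit both models to identical ewes in every other replicate. Among the grandchildren, calculate each model's accuracy, then subtract GBLUP's from the forest's within each replicate. The standard error of the mean difference is the standard deviation of those differences divided by the square root of the replicate count.

Don't carry the choice over to traits with 100 or more QTL, where the lead is gone. For your 40, adopt the forest if its gain exceeds sampling error, and otherwise stay with GBLUP.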